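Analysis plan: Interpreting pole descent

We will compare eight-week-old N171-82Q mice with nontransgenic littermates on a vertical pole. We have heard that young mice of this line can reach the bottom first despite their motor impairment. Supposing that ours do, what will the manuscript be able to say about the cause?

Descent times combine climbing, sliding and pausing, so either poor control or an anxious dash for safety might shorten them. Because results differ between labs, we will first test our own direction two-sided, alongside blinded video scoring of errors and rotarod testing. If mutants are faster, we will reanalyze without sliding trials and, separately, with pauses subtracted. A gap lost without slides points to sliding. One lost without pauses shows that controls pause more, without establishing anxiety. We will claim only that much, and report better coordination only if errors and rotarod agree.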